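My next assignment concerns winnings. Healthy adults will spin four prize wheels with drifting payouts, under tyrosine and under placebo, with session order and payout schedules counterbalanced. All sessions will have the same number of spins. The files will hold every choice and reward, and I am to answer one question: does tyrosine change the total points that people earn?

Does it matter how I represent repeated choices? It would if I were estimating attraction to less-known wheels. In healthy adults with four drifting options, tyrosine's effect on that attraction is near zero under a last-choice bonus and a borderline decrease under a better-fitting, fading choice history.

But my outcome is points earned, which I read straight from the files. No modelling assumption enters that sum. I will total each session, subtract placebo from tyrosine for each person, and report the mean paired difference with its confidence interval.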